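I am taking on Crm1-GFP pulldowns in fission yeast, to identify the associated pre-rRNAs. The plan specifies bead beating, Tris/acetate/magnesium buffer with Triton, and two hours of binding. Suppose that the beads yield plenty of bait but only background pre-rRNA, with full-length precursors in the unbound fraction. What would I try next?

RNase would be everyone's first suspect, but precursors left intact after the same incubation argue against it.

What matters more is that I only see partnerships that last through purification. Reversible ones can come apart on the way and be scored as nonexistent. A loosely held small RNA does this during lysis and gradient centrifugation, leaving apparently flawless ribosomes behind. My pre-ribosomes might similarly leave Crm1, and I would underestimate what it carries.

In budding yeast, this buffer can lose all Crm1's pre-ribosome associations, even nucleolar 35S, while preserving those of assembly factors. A phosphate formulation restores 35S, 27S and 20S without added Ran, though why is unknown. For fission yeast, that is only a lead.

I would therefore split one low-salt HEPES extract. Half would go into the original buffer, and half into two volumes of 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with NP-40 at 0.2% final. Each gets inhibitors, matching washes and an untagged control. If my suspicion is right, phosphate should bring down more pre-40S and pre-60S RNA for the same amount of bait.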